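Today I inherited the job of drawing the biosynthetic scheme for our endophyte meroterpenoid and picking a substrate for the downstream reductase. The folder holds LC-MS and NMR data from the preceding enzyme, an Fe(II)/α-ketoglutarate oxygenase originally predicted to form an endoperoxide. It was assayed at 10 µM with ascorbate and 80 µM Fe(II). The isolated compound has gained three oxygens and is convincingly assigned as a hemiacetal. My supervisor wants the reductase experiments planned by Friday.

Both jobs depend on whether the oxygenase really makes that hemiacetal. The spectra only tell me what was isolated. There were eight equivalents of iron in the tube, with ascorbate to keep it reduced, and free Fe(II) can open an endoperoxide and rearrange it without changing its mass. I could end up feeding the reductase something it never meets.

First I need the oxygenase reaction repeated with no iron added, using protein purified without chelators so that it brings its own metal. I will put 100 µM FeSO₄ in a companion tube, stop both without acid, and overlay the +47.985 Da traces. If the hemiacetal takes the place of another peak, that other peak is the one to isolate and characterize. Ideally it will match what a reductase deletion strain accumulates.

There is little precedent to lean on, so I will also see whether Fe(II) and ascorbate alone convert it into the hemiacetal. If both tubes give the same product, I can keep the existing preparation. Until then, the arrow stays in pencil.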